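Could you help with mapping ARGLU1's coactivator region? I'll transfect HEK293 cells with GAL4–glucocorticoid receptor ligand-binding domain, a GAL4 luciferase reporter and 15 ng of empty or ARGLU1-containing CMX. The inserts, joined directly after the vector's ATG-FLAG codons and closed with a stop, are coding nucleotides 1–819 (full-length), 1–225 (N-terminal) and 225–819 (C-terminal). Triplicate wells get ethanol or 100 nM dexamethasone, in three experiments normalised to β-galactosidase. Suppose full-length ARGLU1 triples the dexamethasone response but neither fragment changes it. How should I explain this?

My first thought is that coactivation might need both parts of the protein, or a region spanning the cut. Before accepting that, I want to work out what each construct encodes.

Nucleotides 1–819 give 273 codons, and 1–225 give the first 75, so both are in frame after FLAG. But nucleotide 225 is the last base of codon 75, and codon 76 begins at 226. The 225–819 insert is 595 bases long, which is 198 codons plus one extra base at the front. Joined directly to ATG-FLAG, it shifts the reading frame from the very first codon. It will make FLAG followed by an unrelated peptide, ending at the first stop in that frame, so the ARGLU1 C-terminus is never tested.

I also wonder whether truncation lowers protein accumulation. At 15 ng of plasmid, a severalfold drop could hide a threefold effect, and that is plausible for a 75-residue fragment, so I would want to see the N-terminal protein before calling it inactive. For the C-terminal construct, though, stability is beside the point, because even abundant product would have the wrong sequence.

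So I would explain the C-terminal negative as a frameshift, and I would not conclude that both regions are required. The result shows that full-length ARGLU1 enhances the response and, provided the fragment is expressed, that residues 1–75 are insufficient. The glutamate-rich C-terminal region remains the likeliest home of the activity and may well work alone. I would sequence the FLAG junction, rebuild the insert as 226–819 (residues 76–273), and repeat the assay with an anti-FLAG blot and a check of nuclear localisation. Only if that corrected fragment is expressed, nuclear and still inactive would I argue that the N-terminus or the boundary is also needed.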